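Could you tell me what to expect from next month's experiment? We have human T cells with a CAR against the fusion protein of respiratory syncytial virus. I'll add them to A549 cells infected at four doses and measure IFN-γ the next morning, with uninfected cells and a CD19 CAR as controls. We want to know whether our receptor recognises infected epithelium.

If the CAR works, expect IFN-γ to rise with dose, but that alone won't establish recognition of epithelium, because virions also carry fusion protein. In vitro, purified murine cytomegalovirus activates mouse T cells bearing the glycoprotein B CAR M11 without any targets. Check your CAR for the same behaviour, since your controls would stay negative either way. Give both CARs and non-transduced cells medium or graded purified virions for 24 hours without A549 cells. Claim infected-cell recognition only with separate support, such as surface fusion protein staining together with specific lysis of infected cells.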